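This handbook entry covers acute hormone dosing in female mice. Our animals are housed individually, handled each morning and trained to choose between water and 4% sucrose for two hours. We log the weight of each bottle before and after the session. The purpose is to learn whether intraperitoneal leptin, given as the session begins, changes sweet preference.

Reserve roughly two weeks for these steps.

1. Log four needle-free sessions, subtracting empty-cage drip from each fluid. Normal water intake may be small enough for leaks to distort it.
2. Inject vehicle just before a session and check the water. In handled males on 10% sucrose, an unfamiliar injection can raise water while sparing sucrose, lowering 100 × sucrose / (sucrose + water). This is unestablished for females and weaker sucrose, so we must check.
3. Repeat daily until leptin dosing. Daily injections tend to quiet the response, whereas it can keep returning if they come every other day.
4. Wait for water and preference to lie within their needle-free ranges on three straight injected days. Three is a working convention. Sucrose and total intake cannot substitute, because they may look settled while water is still high.
5. Use the last vehicle days as baseline and run vehicle controls alongside leptin, so that every comparison includes an injection.
6. Review the fluids separately, because extra water alone does not show lost reward. If it appears in every group, extend habituation and repeat.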